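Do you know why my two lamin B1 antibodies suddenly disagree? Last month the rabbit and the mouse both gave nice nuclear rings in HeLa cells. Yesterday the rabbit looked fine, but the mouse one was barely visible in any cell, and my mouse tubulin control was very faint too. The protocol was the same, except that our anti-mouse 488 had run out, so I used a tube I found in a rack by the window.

It's almost certainly the replacement anti-mouse 488. Both mouse primaries went faint together while the rabbit was fine, and that secondary is the one thing you changed. A tube by the window may have been bleached by daylight or degraded at room temperature. Check the label too, since it could be an old working dilution or specific for an IgG subclass that doesn't match your primaries.

Borrow a properly stored anti-mouse IgG (H+L), in any color that doesn't clash with your rabbit channel, and compare it with the window tube on two coverslips stained for tubulin. About 1:500 to 1:1000 of a 2 mg/ml stock for an hour at room temperature is typical. If the borrowed one is bright, discard the window tube and reorder. In the unlikely event that both are faint, make fresh primary dilutions and check the 488 channel with a slide you know is bright.

You can probably rescue yesterday's cells, since the primaries should still be bound. Soak the coverslips off in PBS, wash and add good secondary. The old one may be occupying some binding sites, so stain fresh cells for anything quantitative. Keep the new tube cold and dark.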